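Dear colleague,

How much can you remove from a system before it misleads you? The bile acid receptor FXR can seem unable to recruit its helper proteins in a cell assay, even with a potent drug present. Supply its partner RXR and recruitment appears, possibly because pairing supports the interaction.

Or take Bcl-xL, which inhibits a calcium channel. Trim off its membrane anchor to ease purification, and it stays folded but stops inhibiting, possibly because the anchor positioned it. Both interactions look feeble once their normal support is gone. Now to your proposal.

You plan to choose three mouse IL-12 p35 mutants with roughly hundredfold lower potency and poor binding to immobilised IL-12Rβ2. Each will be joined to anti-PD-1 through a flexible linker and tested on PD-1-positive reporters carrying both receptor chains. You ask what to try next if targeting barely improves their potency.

Your binding test also omits a support. Here the absent RXR or anchor is IL-12Rβ1, which probably captures the cytokine through its untouched p40 subunit. A poor binder on your sensor can therefore bind cells well. Unlike the other two cases, this error flatters your candidates, because you want a loss of attachment that an antibody can repair. A mutant that is already tethered gains little.

So go back and select for lost binding to whole cells. Titrate tagged mutants and wild type, without anti-PD-1, from 10 pM to 1 µM by flow cytometry, subtracting the background on receptor-negative cells. Start with new mutations at the p40 interface, and keep those that barely bind but still signal at high doses. Then measure rescue as the EC50 of an irrelevant-antibody fusion divided by that of the targeted one.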